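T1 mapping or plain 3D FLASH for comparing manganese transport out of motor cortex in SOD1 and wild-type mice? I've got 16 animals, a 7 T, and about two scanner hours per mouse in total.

I'd use 3D FLASH and spend the two hours on several time points. Transport is a rate, and a single T1 map, however accurate, can't separate slower transport from lower uptake.

Book four 30-minute sessions per mouse: baseline, then about 1, 6 and 24 hours after injection. Inject around 100 nL of 50 mM MnCl2 over 10 minutes and wait another 10 before withdrawing. If you can, pilot the timing in two spare mice, since a delay may be obvious early and gone by 24 hours. Manganese can reach even the brainstem within a few hours, and direct targets may then fade as the injection site empties. Check whether that happens at your dose, and read changes from 6 to 24 hours as supply minus clearance rather than transport speed.

A good starting point at 7 T is TR 25 ms, TE 3 to 4 ms, a 25 degree flip angle and 150 µm isotropic voxels, with RF spoiling and averaging to about 15 minutes. That leaves time for setup. Use volume transmit with a surface receive coil if available, correct the bias field, and keep receiver gain and positioning consistent. Normalize to muscle, with a dilute MnCl2 tube as a stability check.

Register each mouse to its baseline and measure the striatum, thalamus, cerebral peduncle and, if coverage allows, the pyramids. Choose one primary outcome beforehand, such as the rise in peduncle signal from 1 to 6 hours, and adjust for injection-site enhancement at 1 hour. Measure that as enhanced volume, because concentrated manganese can darken the core.

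T1 mapping is better if you need a measure proportional to concentration, can only scan once after injection, or can't position the coil reproducibly. In that case, acquire baseline and post-injection maps at about 200 µm and compare the change in R1. Time the second map from your pilot, or try about 6 hours, since 24 may understate direct targets. Variable flip angle mapping needs a B1 map at this field.

With eight per genotype, you'll only detect fairly large differences, so match age and sex and interleave the genotypes each day. Hold body temperature at 37 °C and keep anesthesia time equal, because cooling slows transport and symptomatic SOD1 mice may chill more readily, mimicking the deficit you're looking for.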